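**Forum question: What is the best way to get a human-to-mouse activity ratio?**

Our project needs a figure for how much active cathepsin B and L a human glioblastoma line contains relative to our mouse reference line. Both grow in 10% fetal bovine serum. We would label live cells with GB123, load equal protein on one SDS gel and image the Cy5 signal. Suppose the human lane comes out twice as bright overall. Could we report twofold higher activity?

**Best answer**

Most people would start by dividing one lane total by the other, but that ratio mixes enzyme signal with background. Serum-grown human glioblastoma cells give a strong GB123 band at about 66 kDa, which looks to be serum albumin. The inactive analog GB125 gives it as well, despite having no warhead. Equal protein loading does nothing to remove it, and you cannot assume that it contributes equally in the mouse line and cancels out.

Label each line with GB123 and, in parallel, with GB125 under identical conditions. Put all four samples on the same gel, and leave out any band that lights up strongly with both compounds. Identify the cathepsin bands in each line by their position far below 66 kDa and their loss when cells receive a cathepsin inhibitor first.

The quenched probe GB119 would weaken the upper band, but it detects little or no cathepsin B in cultured cells. Since you need both enzymes, stay with GB123 and calculate separate human-to-mouse ratios from the B and L bands.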